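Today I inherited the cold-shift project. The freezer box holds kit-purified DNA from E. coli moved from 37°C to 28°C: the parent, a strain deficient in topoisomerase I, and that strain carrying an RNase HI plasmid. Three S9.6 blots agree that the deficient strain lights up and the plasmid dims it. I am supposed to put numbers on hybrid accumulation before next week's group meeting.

What catches my eye is that the only nuclease these preps have met is the kit's RNase A. It prefers single strands, so duplex RNA may still be in the tubes, and S9.6 binds that only five or six times more weakly than hybrids.

Doesn't the plasmid settle it? No, because an R-loop-prone strain can also build up structured RNA, and extra RNase HI can lower that too. All three blots could be faithfully repeating an RNA pattern.

So I need a new membrane. I'll split every prep into two 300 ng portions in RNase III buffer, add 2 units of RNase III to each to clear duplex RNA, and include RNase H in the second. Both get three hours at 37°C, phenol/chloroform and ethanol precipitation, and I'll spot half of each.

My number for each strain will be its first spot minus its second. The parent can't serve as everyone's background, since contamination varies by strain. If a second spot isn't almost empty, I'll digest longer. Until then, my slide says "S9.6-reactive material."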